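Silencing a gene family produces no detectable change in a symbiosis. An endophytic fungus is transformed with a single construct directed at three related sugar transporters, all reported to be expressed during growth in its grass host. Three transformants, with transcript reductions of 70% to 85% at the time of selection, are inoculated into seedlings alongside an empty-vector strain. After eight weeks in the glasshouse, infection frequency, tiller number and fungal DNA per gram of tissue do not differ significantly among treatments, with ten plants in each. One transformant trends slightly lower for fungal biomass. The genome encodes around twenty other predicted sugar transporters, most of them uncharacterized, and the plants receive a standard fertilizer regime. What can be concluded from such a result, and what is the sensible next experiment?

The result shows only that these strains have no large effect on colonization or tillering under these conditions. It does not show that the transporters are dispensable, chiefly because silencing was never confirmed in the plant. Even with a constitutive construct, a gene silenced in culture can escape in the host, or exceed wild-type levels. This happens in some fungal pathogens, but is less certain in endophytes.

The sensible next experiment is RT-qPCR of each target in infected tissue, early and at eight weeks, normalized to fungal reference genes and compared with wild type and the empty-vector strain at the same stage. Use primers outside the construct's fragments, and judge each gene separately, since an average can hide one that escapes.

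There are four main explanations, roughly in order of likelihood.

1. Silencing was insufficient in the host. It can weaken without selection or be outpaced by induction of the targets, and even 15% to 30% of normal transcript may support a slowly growing fungus. Reisolating the strains and retesting them in culture would distinguish lost silencing from a host-specific effect. Deletion solves either problem.
2. Other transporters cover the loss. With around twenty candidates, this becomes the leading explanation if knockdown holds. RNA-seq on the same samples would identify those that are abundant or upregulated, and so worth deleting too.
3. The conditions were too forgiving. Well-fed glasshouse plants may supply surplus sugar, whereas shading or regrowth after clipping could expose a defect.
4. The effect was too small to detect. Ten plants per group gives good power only for differences of about 1.3 standard deviations, and very little for infection frequency. The slight trend in one transformant is as easily noise or an insertion effect.

If a target escapes in all three strains, redesign the construct or move directly to deletions, using CRISPR for the triple mutant if available. Choose any new RNAi lines by knockdown in the grass, since even plant-extract medium can mislead. If all three transcripts remain low, repeat with 25 to 30 confirmed infected plants per strain, with and without carbon limitation, and add hyphal microscopy and, where relevant, seed transmission. Any phenotype should appear in independent strains and, for deletions, be rescued by complementation.

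A cheap parallel test is growth on low concentrations of individual sugars, which can reveal whether uptake is impaired in culture. Before discarding the current plants, freeze pseudostem tissue, since it can answer the first question without another eight-week wait.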